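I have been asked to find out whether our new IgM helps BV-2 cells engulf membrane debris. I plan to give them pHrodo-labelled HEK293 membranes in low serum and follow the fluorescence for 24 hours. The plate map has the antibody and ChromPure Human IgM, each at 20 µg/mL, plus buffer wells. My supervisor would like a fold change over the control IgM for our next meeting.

Dividing by the isotype is standard, but it overstates stimulation whenever the isotype itself lowers the signal. This product does that in 24-hour fluorescent myelin assays in BV-2 cells, where I would have to judge an increase against vehicle.

My cargo, though, is HEK293 membranes. With those, the control matches vehicle in this line, so either denominator gives about the same answer. I will use the planned antibody-to-isotype ratio, with a confidence interval from the log ratios of three independent experiments, and bring that fold change to the meeting.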